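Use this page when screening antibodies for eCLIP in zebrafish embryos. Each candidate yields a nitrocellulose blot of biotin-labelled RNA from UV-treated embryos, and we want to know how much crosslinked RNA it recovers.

1. Process equal unirradiated material alongside, because nitrocellulose can retain non-crosslinked RNA. Limited evidence suggests nearly a tenth of the signal, occasionally a fifth or more.
2. Measure both excision regions at one unsaturated exposure and subtract local background. Divide unirradiated by irradiated signal to estimate the UV-independent share.
3. Repeat for every membrane product, since one with less contaminating RNA may retain more sample RNA.
4. Before rejecting a membrane, check whether input-normalized enrichments agree between products as closely as between replicates. Visible background usually alters them little.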